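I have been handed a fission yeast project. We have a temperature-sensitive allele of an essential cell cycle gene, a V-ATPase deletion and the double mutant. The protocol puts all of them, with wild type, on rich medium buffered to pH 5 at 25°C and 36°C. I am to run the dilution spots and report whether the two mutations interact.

I cannot assume that 36°C is restrictive on these plates. In budding yeast, pH 5 YEPD lets glc7-12 and rsp5-1 grow at 37°C, while their doubles with vma deletions grow very poorly. Those genes do different jobs, so a cell cycle function is no guarantee against suppression. Whether this extends to fission yeast is something I must test. I will first spot our conditional mutant and wild type with and without buffer at both temperatures. Mutant growth at 36°C only with buffer means suppression. Then I will judge the double against both singles on one buffered plate.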